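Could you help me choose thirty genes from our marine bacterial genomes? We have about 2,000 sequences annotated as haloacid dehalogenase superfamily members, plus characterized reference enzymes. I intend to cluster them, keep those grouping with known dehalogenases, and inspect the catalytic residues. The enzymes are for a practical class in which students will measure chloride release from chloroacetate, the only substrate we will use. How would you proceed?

Cluster the sequences together with your characterized references, just as you propose. This matters most because much of the superfamily consists of phosphatases and other enzymes that will be of no use to your class.

Selection becomes harder when the goal is fluoroacetate defluorination. Among dehalogenases, that ability follows neither clade nor halide-pocket size in substrate-free simulations, and it is then worth testing a full-length sequence classifier against nearest-homolog ranking. Your students will use only chloroacetate, however. You need ordinary dehalogenases, and most candidates picked by clustering and catalytic residues do dehalogenate.

Here is the order I would work in.

1. Build the clusters from pairwise sequence similarity, including known phosphatases as well as known haloacid dehalogenases. Choose a threshold that puts those references in different groups, and retain the dehalogenase groups.
2. Remove fragments and collapse nearly identical sequences, so that you do not pay for incomplete or redundant genes.
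3. Align what remains with a well-characterized dehalogenase. Check the aspartate nucleophile and the other established catalytic and substrate-binding positions, and set aside sequences that lack them.
4. Choose thirty from across the retained groups, favoring groups whose reference enzymes accept chloroacetate.
5. Express them beside a known dehalogenase and an empty-vector control. Check for soluble protein, so that an expression failure is not mistaken for a wrong annotation.
6. Measure chloride release from chloroacetate in a buffer low in chloride. Include standards in that buffer and a blank without enzyme to account for background chloride and spontaneous hydrolysis.
7. Repeat the positives with the equipment and time the students will have, and keep those that give a clear, reproducible signal.

Your selection method fits the job. Go ahead with the clustering and residue check, and order the thirty genes.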